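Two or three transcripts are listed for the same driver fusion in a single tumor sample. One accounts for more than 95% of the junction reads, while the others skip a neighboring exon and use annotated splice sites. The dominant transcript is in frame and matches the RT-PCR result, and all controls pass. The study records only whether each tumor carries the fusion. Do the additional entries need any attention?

No. Minor transcripts that skip a neighboring exon at annotated splice sites are what you'd expect from alternative splicing of a single fusion gene, and callers list each junction separately. With an in-frame dominant transcript, matching RT-PCR and passing controls, no further validation is needed.

Record the tumor once as fusion positive, using the dominant transcript as the supporting call. If you tally results by script, collapse the rows by sample and gene pair so that the tumor isn't counted two or three times.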